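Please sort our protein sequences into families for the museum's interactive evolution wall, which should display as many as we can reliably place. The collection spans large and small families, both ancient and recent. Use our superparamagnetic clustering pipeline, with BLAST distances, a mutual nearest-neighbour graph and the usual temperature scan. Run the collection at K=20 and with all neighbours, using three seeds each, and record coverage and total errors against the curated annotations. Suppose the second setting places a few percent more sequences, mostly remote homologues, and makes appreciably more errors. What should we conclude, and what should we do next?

My first inclination is to keep K=20, since a few percent more coverage seems a poor return for appreciably more errors. However, the two totals come from different sets of sequences. The all-neighbour run is also being scored on remote homologues that K=20 left unplaced, and those are the hardest cases. Its total could rise even if it handled every shared sequence equally well.

That leaves two readings with different consequences for the wall. The errors may be concentrated among the additions, leaving the core families intact. Alternatively, weak links or shared domains may be merging families and spoiling assignments that were previously right. Large families could be especially influential once the neighbour limit is lifted, pulling small ones into their clusters. I think some merging is plausible, but the totals cannot establish it.

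Random variation is a weak explanation if the three seeds agree. Denser connections will shift the temperatures at which clusters separate, but each setting gets its own scan, so that should be accommodated. The curated annotations are probably least certain for remote relatives, and some apparent errors could be real relationships. Still, I cannot count disagreements as discoveries for a public display, and the annotations remain my best standard.

For now, I would conclude only that using all neighbours extends coverage at a cost whose location is unknown. I will rescore the existing outputs, separating sequences placed by both settings from those placed by only one, and inspect error rates by family. This needs no new clustering. The wall will use the K=20 families as its base, with additional placements accepted family by family wherever the shared members stay correctly grouped and the newcomers are stable across seeds and comparably accurate. Everything else will remain unplaced.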